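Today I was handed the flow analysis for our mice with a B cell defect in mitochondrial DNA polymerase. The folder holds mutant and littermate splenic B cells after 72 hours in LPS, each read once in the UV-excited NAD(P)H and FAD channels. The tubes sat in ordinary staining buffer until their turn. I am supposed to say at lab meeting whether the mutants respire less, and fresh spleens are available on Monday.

My first instinct is to calculate FAD/(NAD(P)H+FAD) from the medians and look for a drop. But that prediction comes from acute inhibition, where NADH backs up. These cells have been impaired for days and may never have gained the NAD(P)H that activation normally brings. They could respire less and still have the higher ratio.

I therefore need resting cells of both genotypes alongside the activated ones, gated on the same subsets. I also need to replace that uncontrolled wait with 45–60 minutes in medium with or without glucose, then read at one temperature, since mutants may lean on glycolysis.

The reading I care about most comes after oligomycin. I will titrate around 10 µM and follow NAD(P)H until it levels off. If littermates rise while high-ratio mutants stay flat, that suggests poor respiration. About 5 µM FCCP should bring the littermates back down.

Not every lab sees this reversal, so I will check our own direction against oxygen consumption. My slide will show both channels as well as the ratio.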